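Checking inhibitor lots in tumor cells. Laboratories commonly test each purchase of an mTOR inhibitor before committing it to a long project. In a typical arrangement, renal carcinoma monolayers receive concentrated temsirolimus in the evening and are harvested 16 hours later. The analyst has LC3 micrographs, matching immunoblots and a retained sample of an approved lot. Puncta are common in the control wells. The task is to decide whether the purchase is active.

LC3-II is an intermediate, and its abundance follows an approximate balance:

LC3-II level ≈ formation rate ÷ clearance rate constant.

If formation doubled while the clearance constant quadrupled, the level would halve despite greater flux. Cells with high basal autophagy can thus lose puncta and LC3-II under an effective inhibitor, and a specification demanding an increase would reject sound material. The evidence is limited to one line at a high dose, and cells with little basal autophagy may show the familiar rise.

The analyst therefore determines the direction before writing the specification. The approved lot is tested in three or more independent runs under fixed conditions, and its treated-to-vehicle ratios define the permitted range. Each run contains vehicle, inhibitor, 40 µM chloroquine and both agents, with a viability check because prolonged combined exposure is toxic.

Where the approved lot depletes LC3, the purchase must reduce both punctate cells and LC3-II to within that range. Chloroquine must prevent the depletion and cause accumulation on its own. Loss of phospho-S6, assessed without chloroquine, confirms mTOR inhibition.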